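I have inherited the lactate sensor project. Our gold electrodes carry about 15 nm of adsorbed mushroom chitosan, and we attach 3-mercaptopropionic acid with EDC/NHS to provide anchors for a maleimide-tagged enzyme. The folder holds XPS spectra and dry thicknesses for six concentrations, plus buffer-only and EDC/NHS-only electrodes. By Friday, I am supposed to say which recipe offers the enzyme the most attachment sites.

My instinct is to rank by sulfur, but what holds this polymer down? Only adsorption does, and thiols bind gold strongly. Excess reagent could replace the chitosan, leaving a sulfur-rich electrode with few anchors. That mechanism is inferred from one related system, so I need to check our own films.

First I will establish which coatings survived. Any that are thinner than the buffer-only electrode are out, especially if Au 4f has risen. I will also confirm that the complete mixtures were near pH 6.5, since acid dissolves chitosan.

Next I will fit S 2p and drop anything with gold thiolate near 162 eV. A missing peak cannot rescue a thinned film, because thickness and gold change before thiolate becomes detectable.

For the survivors, I will multiply total sulfur by the 164 eV area fraction and take the lowest concentration on the plateau. Damaged electrodes get no loading estimate, since their remaining sulfur may not be on chitosan. Finally, I will soak the winner in sensor buffer and remeasure thickness and thiol.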